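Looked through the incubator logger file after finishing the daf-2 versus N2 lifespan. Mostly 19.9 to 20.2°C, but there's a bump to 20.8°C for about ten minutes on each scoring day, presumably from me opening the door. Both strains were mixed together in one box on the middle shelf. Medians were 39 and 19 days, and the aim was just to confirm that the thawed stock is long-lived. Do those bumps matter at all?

No, those bumps don't matter. A rise of less than a degree for ten minutes is what you'd expect from opening the door, and the logger is reading air, which changes much faster than agar in a box. The plates probably warmed more on the microscope while you scored them, which is a normal part of any lifespan assay.

Both strains also shared the same box, so they saw the same conditions. It takes sustained warmth to shift lifespan noticeably or push daf-2 larvae into dauer, and a baseline of 19.9 to 20.2°C is good control.

Medians of 39 and 19 days are the roughly twofold extension expected for daf-2 at 20°C, with N2 in its usual range. Your thawed stock is long-lived, and there's no need to repeat the assay for that purpose. Record it as 20°C, save the logger file with the survival data, and go ahead with the stock. If you used the last vial or are running low, freeze a few more now while it's only a few generations from the thaw.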